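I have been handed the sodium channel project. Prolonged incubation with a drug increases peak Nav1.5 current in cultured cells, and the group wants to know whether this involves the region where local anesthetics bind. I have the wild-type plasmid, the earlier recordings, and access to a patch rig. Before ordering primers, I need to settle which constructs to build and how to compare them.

My biggest decision is the residue. F1760 comes to mind because it dominates acute block, but I am studying a slow, chaperone-like effect. With mexiletine, that effect survives F1760A and vanishes with Y1767A. Using F1760A alone, I could exclude the right region. I'll build Y1767A first and add F1760A if money allows.

For an unfamiliar drug, I should compare side-chain orientations across structures, check local model quality, and consider fenestrations and the neutral form. Docking suggests that neutral mexiletine can reach Y1767 near the domain I–IV fenestration without touching F1760, while bigger molecules can touch both. That docking was aimed at Y1767, so I can't count it as independent support.

I need cells in which wild type responds, and healthy adult mouse myocytes are a poor bet. A pilot will confirm the response and give me the variance for choosing a sample size.

Every transfection, wild type included, gets split between drug and vehicle for 24 hours, with 100 µM mexiletine as a reference. I'll allow for serum by multiplying total concentration by the unbound fraction. After washout, I'll record in about 15 mM sodium for voltage control and hold near −140 mV, verifying that each mutant is fully available.

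For each construct, I'll divide treated peak current density by vehicle density. With mexiletine, I expect wild type and F1760A above one and Y1767A around one. The formal test is the construct-by-treatment interaction, with cells nested within transfections.

Trafficking needs its own checks. I can stain for membrane channels, block export with brefeldin A, probe the need for new protein with brief cycloheximide, and see whether the effect adds to mexiletine's.

Even a clean loss would only support a binding requirement. The existing evidence is narrow, and Y1767A might disturb folding or gating, so I'll examine its baseline behavior and try several concentrations.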